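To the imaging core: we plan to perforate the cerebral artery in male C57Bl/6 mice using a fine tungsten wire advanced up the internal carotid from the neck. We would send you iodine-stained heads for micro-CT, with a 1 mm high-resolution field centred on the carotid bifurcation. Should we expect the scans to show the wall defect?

Thanks for the details. A field that small depends on the wire reaching its nominal endpoint. Rigid instruments can cut through a flexible tube where it curves, which would put the defect upstream of the scan. Your wire must pass a sharp carotid bend just inside the skull, so we suspect that some scans would show normal wall and be misread as a resolution problem.

With ordinary filaments, C57Bl/6 mice usually appear to be punctured in that proximal segment, probably because of the bend. The site varies among animals and probably with strain or filament size, and we can't assume the same distribution for tungsten.

Please perforate a few freshly euthanized mice, leave the wire in place, and dissect to record where it emerges. For the study, book overlapping fields beginning at the carotid canal and continuing past the bifurcation into the middle and anterior cerebral arteries.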